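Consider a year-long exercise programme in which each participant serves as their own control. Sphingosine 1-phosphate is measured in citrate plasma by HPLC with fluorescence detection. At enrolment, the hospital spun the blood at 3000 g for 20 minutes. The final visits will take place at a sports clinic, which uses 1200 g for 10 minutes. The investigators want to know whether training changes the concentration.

Suppose the final values come out a little lower. You might argue that a softer spin leaves more platelets, platelets carry S1P, and so the true training effect must be even bigger.

That argument assumes S1P keeps dropping as you spin harder. Picture instead a curve that drops steeply as platelets leave, bottoms out around 1000–2000 g for ten minutes, then creeps upward with twenty minutes at 2000 g or more. Squeezed red cells may supply the extra, though that is unproven. Your participants could show a decline with no biological change, whichever detector you use.

What should you do? Ideally, keep the enrolment protocol. Otherwise, count platelets under both, because identical settings clear them differently in different labs, and nobody knows why. Expect the clinic to read somewhat lower only if the counts show they are gone.

The upturn is not seen everywhere, so check it. Process fresh blood from the same people both ways, calculate exp(mean(ln(clinic/hospital))) with its confidence interval, and multiply the enrolment mean by that factor before judging any change.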